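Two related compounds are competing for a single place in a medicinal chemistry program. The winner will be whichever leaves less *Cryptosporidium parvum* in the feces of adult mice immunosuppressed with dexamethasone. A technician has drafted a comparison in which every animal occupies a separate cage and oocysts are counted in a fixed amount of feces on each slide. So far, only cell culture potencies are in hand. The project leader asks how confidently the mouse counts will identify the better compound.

Suppose untreated mice would yield N counted oocysts per arm, and the compounds leave fractions a and b. Poisson counting alone gives their log ratio a variance near 1/(Na) + 1/(Nb). Isolation can shrink N roughly tenfold, inflating that variance tenfold, and adds nonshedders that blur the ranking further.

To preserve N, house four mice together and remove each only briefly for pellets. Allocate compounds by cage and compare cage means, using several cages per arm. The tenfold figure is tentative, so confirm strong shedding in vehicle cages before naming a winner.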